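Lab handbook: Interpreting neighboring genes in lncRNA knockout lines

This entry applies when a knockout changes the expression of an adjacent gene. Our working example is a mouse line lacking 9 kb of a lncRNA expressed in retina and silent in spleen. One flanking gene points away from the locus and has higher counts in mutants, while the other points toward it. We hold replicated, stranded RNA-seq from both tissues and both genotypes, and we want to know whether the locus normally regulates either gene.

Inspect the whole interval before interpreting gene counts. A deletion removes termination signals on both strands, so surviving promoters can make transcripts that exist only in mutants. The first three steps matter most.

1. Plot uniquely mapped retinal coverage by strand through both flanking genes in each genotype. Lower the axis limit until weak intergenic signal shows, because exon peaks dwarf it.

2. Mark the real wild-type starts and ends. Look upstream of the annotated start and for short antisense RNAs, using CpG islands as promoter clues. Empty coverage over deleted exons does not show that every promoter is gone.

3. Follow each transcript that keeps its promoter but loses its end, and see whether mutant coverage reaches background before the neighbor. Extension on the neighbor's strand can inflate its counts and in situ signal, even for a divergent gene. Extension on the opposite strand may lower expression.

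4. Count reads by strand from the surviving promoter to the first breakpoint, and from the second breakpoint to the neighbor. Both alleles contain these windows, so their counts can be tested between genotypes. Divide reads by window kilobases and by millions of mapped reads to judge whether the extension is abundant enough to explain the gain.

5. Assemble mutant reads de novo and look for transcripts that cross the junction and join the neighbor. Confirm them with strand-specific RT-PCR or long reads, since coverage alone cannot prove continuity. Such RNA may yield no protein.

6. Repeat in spleen, because readthrough should track its promoter's activity. Changes where that promoter is silent may reflect DNA effects, dissection, staging or linked background.

If you find readthrough, report an effect of this allele and leave normal function unresolved. Restoring a terminator would test causation. If adequate coverage shows none, the roles of RNA, transcription and DNA elements still need separating. The frequency and typical size of this artifact are not established, so check each line.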